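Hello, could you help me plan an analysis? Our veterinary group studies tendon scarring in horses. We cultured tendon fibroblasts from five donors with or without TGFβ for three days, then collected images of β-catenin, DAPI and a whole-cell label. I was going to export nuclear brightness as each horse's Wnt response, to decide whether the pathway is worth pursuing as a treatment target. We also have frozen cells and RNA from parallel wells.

I would base that decision on nuclear signal relative to cytoplasmic signal. Under TGFβ, fibroblasts can hold more β-catenin everywhere while canonical transcription stays uninduced, so all five horses could look like responders by brightness alone. An "active" β-catenin antibody would have the same weakness.

First, thaw cells and repeat the treatment with secondary-only, APC siRNA and non-targeting controls. The knockdown shows how large a shift real activation produces in your hands.

Next, segment each nucleus and the cell surrounding it, counting everything outside the nucleus as cytoplasm. Score each cell as (mean nuclear intensity − nuclear blank) ÷ (mean cytoplasmic intensity − cytoplasmic blank), using secondary-only cells as blanks.

Then compare treated and untreated summaries within each horse, keeping both intensities in the table. Brighter nuclei with a higher score favour activation. Brighter cells with a steady or somewhat lower score indicate accumulation without nuclear enrichment.

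Finally, measure AXIN2 in your RNA, provided serum was matched. Results vary among laboratories, and this guidance comes mostly from human intestinal cells, so equine tendon needs its own confirmation.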